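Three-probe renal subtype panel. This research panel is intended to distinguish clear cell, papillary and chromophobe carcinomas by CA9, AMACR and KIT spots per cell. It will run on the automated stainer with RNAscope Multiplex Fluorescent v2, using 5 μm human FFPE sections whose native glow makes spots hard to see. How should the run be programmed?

1. Keep photobleaching out of pretreatment. Bleaching before hybridization harms staining, going by anecdotal evidence.
2. Pause after AMP3 and rinse in PBS, because bleaching here gives countable spots.
3. Lay slides in a clear dish of 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, on a white lightbox for 30 minutes, to fade the background.
4. Remove the bleach thoroughly with sterile deionized water and wash buffer, since it can destroy dyes.
5. Restart at the first HRP reagent, and add fluorophores only from then on.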